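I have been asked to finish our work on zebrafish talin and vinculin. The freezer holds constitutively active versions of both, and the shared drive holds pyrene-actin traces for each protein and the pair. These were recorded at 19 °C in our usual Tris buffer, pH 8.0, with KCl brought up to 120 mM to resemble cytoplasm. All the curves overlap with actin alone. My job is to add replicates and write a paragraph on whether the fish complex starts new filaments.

What catches my eye is that only the KCl was chosen to resemble a cell. Salt screens the charges that help these proteins bind actin, while a cool, alkaline buffer discourages assembly. Talin-vinculin nucleation can vanish in that combination and still be strong in warm, neutral buffer containing 100 mM KCl. More replicates could simply repeat a false negative.

I will set temperature, pH and salt together. Zebrafish are normally kept near 28 °C, so I will start there, with 100 mM KCl and MOPS adjusted at that temperature to their cytoplasmic pH, which I need to look up. After checking that about 2 µM actin leaves a measurable lag, I will run each protein and the pair, dividing their maximum slopes by that of matched actin alone.

I also need an activity control in 25 mM KCl, pH 7.8, at 20 °C. Stimulation there would show that the complex works. Failure in both conditions would send me back to the purification and the activating mutations. I cannot assume that fish proteins recover as proteins tested at 37 °C can, so the paragraph must wait for these runs.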